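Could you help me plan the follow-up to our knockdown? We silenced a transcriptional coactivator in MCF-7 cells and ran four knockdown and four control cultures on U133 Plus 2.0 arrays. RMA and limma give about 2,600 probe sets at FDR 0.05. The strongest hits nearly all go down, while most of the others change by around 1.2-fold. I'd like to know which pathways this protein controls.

Hold the pathway analysis for now. With a response that one-sided, RMA may have left an intensity-dependent distortion, which could explain most of your 1.2-fold hits.

Start by graphing knockdown minus control mean log2 expression against the average of the two. Add a lowess line and color the hits. If they follow an arch or tilt away from zero, correct the matrix.

To do so, drop the control probe sets and call the remaining count N. Rank each array, remove the (N − 5000)/4 rows whose ranks have the highest variance over all eight arrays, and re-rank. Four rounds leave one shared set of 5,000.

Next, compute each original row's reference r by averaging its middle four values. For each array x, fit lowess (span 0.25) to x − r versus (x + r)/2 on the shared set alone, since fitting everything could erase real repression. Interpolate and subtract that curve throughout.

Once the plots flatten and replicate variance drops, rerun limma and take that list forward. Treat vanished hits as doubtful, though not disproved.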